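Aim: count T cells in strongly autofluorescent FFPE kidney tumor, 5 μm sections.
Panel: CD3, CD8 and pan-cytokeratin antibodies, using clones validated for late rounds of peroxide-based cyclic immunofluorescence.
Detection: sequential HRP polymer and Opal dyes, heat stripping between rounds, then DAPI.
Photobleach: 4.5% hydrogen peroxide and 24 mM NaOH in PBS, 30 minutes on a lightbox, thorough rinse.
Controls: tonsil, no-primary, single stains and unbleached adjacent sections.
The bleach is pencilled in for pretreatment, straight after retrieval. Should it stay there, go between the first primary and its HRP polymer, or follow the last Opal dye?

The same bleach meets different molecules at each proposed position. After retrieval it meets tissue epitopes, after the first primary it also meets bound antibody, and at the end it meets the deposited dyes. Tolerance in one does not establish tolerance in the others.

Which does the validation cover? Clones that work in late rounds of peroxide-based cycling recognize epitopes that have already endured repeated bleaching. That supports a single pretreatment for these three targets. It does not show that an antibody already bound will survive alkaline peroxide and remain recognizable to the polymer. Bleaching at that point risks weakening the first marker for no clear gain.

Are Opal dyes safe because they survive heat stripping? Their covalent attachment keeps them in place, but does not protect the fluorophores from oxidation. A final bleach could dim them unequally and distort the CD3 and CD8 counts.

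Could pretreatment interfere with detection? Residual peroxide and alkali could impair HRP, but the thorough rinse comes before any polymer is applied. Early peroxide also helps suppress endogenous peroxidase, which is useful with tyramide detection.

Then there is the tissue itself. Tonsil cannot stand in for kidney tumor in fixation, adhesion or background, but the unbleached adjacent sections allow signal loss and damage to be judged in the tumor. Nor is autofluorescence one substance, and some may resist bleaching or return with repeated heating. The no-primary control, having passed through those rounds, will show what remains at imaging, while the single stains show how well each dye separates from it. That possibility is already covered and does not justify exposing the finished stain to oxidation.

Keep the bleach where it is pencilled in, straight after retrieval, and run the panel with the controls you have listed.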